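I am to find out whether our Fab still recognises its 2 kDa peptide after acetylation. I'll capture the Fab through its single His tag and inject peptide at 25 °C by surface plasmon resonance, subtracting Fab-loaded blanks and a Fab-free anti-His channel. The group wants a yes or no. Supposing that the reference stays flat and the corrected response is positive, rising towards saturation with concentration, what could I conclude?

My signal rests on a loosely held layer meeting a new solution. Such layers can come away mid-measurement, leaving a different surface from the one prepared. Ionic liquids do this to thin carbon coatings, so that droplets supposedly on carbon sit on the support.

Here, peptide binding might release some Fab, and my peptide-free blanks wouldn't correct for it. If I needed rate constants, sagging curves would send me to separate fits of association and dissociation.

But to mislead me, the loss would have to produce a false yes. Departing Fab removes mass and pushes the response down. It could hide binding, but cannot create a positive, saturating signal. I could therefore conclude that the Fab recognises the acetylated peptide, and I'll run the assay as planned.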